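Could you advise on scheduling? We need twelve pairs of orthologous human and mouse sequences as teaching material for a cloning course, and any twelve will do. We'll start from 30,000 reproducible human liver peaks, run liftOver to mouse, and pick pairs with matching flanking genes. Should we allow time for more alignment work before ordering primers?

Landing on a paralogue is the obvious risk, and your check of flanking genes already guards against it.

You are also relying on one search, which will overlook some real matches. Human-to-mouse chains omit many regions that an independently built multispecies alignment finds. That inflates any count of non-alignable peaks, which is why such a count needs both sources to fail.

Your run will have those omissions too, but you will neither count nor interpret the failures, and any twelve successes will serve. You can expect thousands of candidates, so recovering more would change nothing about the course.

Allow no extra time. Run liftOver at minMatch 0.1, choose your twelve pairs as planned, and order the primers.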